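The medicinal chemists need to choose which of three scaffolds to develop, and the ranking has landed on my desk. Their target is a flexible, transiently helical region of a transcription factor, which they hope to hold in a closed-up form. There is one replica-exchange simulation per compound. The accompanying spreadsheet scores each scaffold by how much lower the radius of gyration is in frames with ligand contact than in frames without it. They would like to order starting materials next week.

Before anything is ordered, I need to rescore all three compounds against one ligand-free simulation with the same force field, box and temperature ladder, and a similar duration. Each current score has its own baseline, and contact-free frames can sit around 1 Å above the true apo size even when a run looks converged. The winner might simply have the most inflated baseline. That offset is not well characterised across systems, so I will measure it for each compound.

My size score will be mean bound Rg minus mean apo Rg in the unscaled replicas, with error √(σ²bound + σ²apo) from blocking.

All three scores could come out near zero while one compound still enriches a closed helical form. I will therefore also plot free energy over Rg and the helical window count Sα, outline the compact basin above the main apo helicity minimum, and rank by its population gain over apo. Differences within error, or ones that reverse when I move the boundaries, count as ties. The chemists should treat the ranking as a prediction to test.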